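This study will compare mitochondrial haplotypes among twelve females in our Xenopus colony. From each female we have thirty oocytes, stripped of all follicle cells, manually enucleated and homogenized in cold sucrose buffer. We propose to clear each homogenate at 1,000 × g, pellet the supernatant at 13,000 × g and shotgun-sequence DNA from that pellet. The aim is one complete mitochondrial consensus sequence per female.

Nuclear DNA can remain suspended after a 1,000 × g spin when nucleated tissue, such as moth thorax, is homogenized. Such material calls for a tuned intermediate spin, whose pellet is discarded before mitochondria are collected. Our oocytes lost their nuclei and follicle cells before homogenization, so there is no appreciable nuclear DNA to remove, and an extra spin would only sacrifice mitochondria. We will therefore use the two spins as proposed, map reads to the mitochondrial reference, check coverage and call each female's consensus.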